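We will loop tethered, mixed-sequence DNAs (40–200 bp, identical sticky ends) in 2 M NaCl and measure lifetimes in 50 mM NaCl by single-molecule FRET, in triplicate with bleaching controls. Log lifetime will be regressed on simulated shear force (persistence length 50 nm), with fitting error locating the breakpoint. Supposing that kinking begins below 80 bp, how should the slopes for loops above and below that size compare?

A bent loop pulls on its annealed sticky ends and accelerates their separation. To a first approximation, log lifetime equals its zero-force value minus FΔx/kT, where F is the shear force and Δx is the distance to the transition state. Identical ends and a common opening buffer keep the intercept and Δx comparable across sizes, so elastic loops should follow one descending line.

The assumed persistence length could be wrong, which would distort the calculated forces. For tight elastic loops, however, force scales roughly as persistence length divided by contour length squared. Mixed-sequence DNA in 50 mM NaCl should lie within roughly 10–20% of 50 nm, and such an error would mainly rescale the whole force axis. It would change both slopes and the inferred Δx together, with little effect on the slope ratio or the loop size at the break. Creating a false break would require a substantial, size-dependent error, whereas halving the length from 80 to 40 bp raises the predicted force roughly fourfold.

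Closure in 2 M NaCl might also leave loops in a state that does not represent the opening buffer. Bending and transient kinks should relax much faster than buffer exchange and loop opening, however, so little memory of the high salt is expected.

Once a loop kinks, curvature concentrates at the kink and relieves stress elsewhere. The real force then rises more slowly with decreasing size than the elastic simulation predicts. Loops above 80 bp should therefore show the steeper negative slope, while those below 80 bp should show a distinctly shallower one, possibly approaching a plateau. The shortest loops should increasingly outlast the line extrapolated from the longer ones, with the fitted breakpoint near 80 bp, or slightly below it if kinking sets in gradually.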